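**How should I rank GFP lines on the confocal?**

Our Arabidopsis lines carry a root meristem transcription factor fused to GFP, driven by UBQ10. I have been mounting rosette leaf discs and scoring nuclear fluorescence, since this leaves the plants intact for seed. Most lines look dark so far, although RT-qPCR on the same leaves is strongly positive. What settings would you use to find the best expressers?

**Best answer:** The usual move is to raise the gain and keep whichever leaves glow, but that assumes the fusion survives in leaf cells. UBQ10 only ensures broad transcription. The proteasome may clear your factor from leaves even in a line that accumulates it well elsewhere.

Put root tips under the objective, since that is where your native gene is active. Sow progeny on vertical plates and first image tips and leaves from a few lines, using wild type to judge autofluorescence. If the tips show nuclear signal, rank every line there at equal age and identical settings.

For lines that stay dark, release living leaf protoplasts and compare 50 µM MG132 with a DMSO control at zero, two and four hours. Signal emerging only under proteasome inhibition suggests that the fusion is being made and destroyed. Confirm its full size by anti-GFP blot.

Such tissue differences are not established for every factor, so leaves remain acceptable if they prove reliable. Also check that the fusion rescues the mutant, because fluorescence does not demonstrate activity.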